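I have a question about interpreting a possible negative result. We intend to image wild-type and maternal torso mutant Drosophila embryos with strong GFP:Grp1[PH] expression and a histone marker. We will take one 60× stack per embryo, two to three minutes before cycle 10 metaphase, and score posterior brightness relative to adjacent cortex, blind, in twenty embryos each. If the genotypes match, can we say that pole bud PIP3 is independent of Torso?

Best answer: A match is informative only if the readout would have moved had the target fallen. Yours depends on where an abundant probe collects at a single moment. Such a probe may stay put after its target declines, and a snapshot can catch the control when it has hardly more target than the mutant.

Both problems apply. Polar enrichment of this sensor survives the loss of Torso and can even look larger. Nobody has established why, though it may attach to other phosphoinositides as PIP3 dwindles. Meanwhile, wild-type buds are already low because Germ cell-less destroys their Torso. At your chosen time, even measurements of single buds can fail to separate the genotypes. You would risk claiming independence and missing a real decrease.

To detect it, replace regional brightness with each bud's mean membrane intensity divided by its mean cytoplasmic intensity, and follow that ratio into metaphase, when mutants are lower. With embryos glued posterior end down, collect 20 µm stacks every 30 seconds. Align on cycle 10 metaphase and average the buds within each embryo. The evidence for the timing is thin, so display all of the preceding 300 seconds, but commit beforehand to a Mann–Whitney comparison at metaphase.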